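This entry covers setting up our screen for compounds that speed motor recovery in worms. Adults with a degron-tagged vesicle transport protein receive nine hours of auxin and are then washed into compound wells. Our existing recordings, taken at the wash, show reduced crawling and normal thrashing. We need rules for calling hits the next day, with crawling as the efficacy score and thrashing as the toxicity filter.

1. Determine when each behaviour declines during a full day on auxin, because delays vary by behaviour, stage and target.
2. Track protein and both behaviours in vehicle wells for two days after washing. Depletion can persist, so thrashing may fail while crawling rebounds.
3. Judge compounds against pulsed, age-matched vehicle controls scored simultaneously. Using scores from the wash as the baseline could blame a useful compound for a late depletion defect.
4. If thrashing falls in vehicle wells, assess toxicity in worms never given auxin, which separates compound effects from the pulse's aftermath.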